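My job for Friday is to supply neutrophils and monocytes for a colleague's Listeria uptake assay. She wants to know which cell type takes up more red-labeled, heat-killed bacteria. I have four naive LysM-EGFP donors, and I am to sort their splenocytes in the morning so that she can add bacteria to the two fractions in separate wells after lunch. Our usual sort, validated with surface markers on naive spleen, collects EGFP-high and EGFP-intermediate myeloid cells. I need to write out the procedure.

The obvious choice is to load the usual template and sort on green brightness, and I think that is right here.

I would distrust it if the spleens came from mice with established Listeria infection. In that setting, neutrophils and inflammatory monocytes have largely overlapping EGFP histograms, and resting gates would give me two mixed tubes. What counts is the state of the cells when I assign their identity. My donors are naive, which is the condition in which our gates were validated, and the cells meet bacteria only after they are in separate wells. Any later change in reporter brightness cannot undo the sort.

I will therefore follow the normal procedure.

1. I will dissociate each spleen gently into cold buffer, lyse the red cells, filter the suspension and add a viability dye. The four donors will stay separate so that they remain replicates.

2. I will load the template and select live, single cells within our usual myeloid gate.

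3. I will collect the EGFP-high peak as neutrophils and the EGFP-intermediate peak as monocytes, leaving the customary small gap between the gates.

4. I will rerun a little of each fraction for the routine purity check, then count the viable cells.

5. I will plate equal numbers, label each well by donor and fraction, and hand the plate over promptly, since neutrophils deteriorate quickly.

6. She can then add the same number of bacteria per cell to each well and incubate them for the same time. Wells without bacteria will set the red background, and wells kept on ice will estimate surface binding.

7. We will compare the corrected red signal between the two fractions within each donor.

The results can be reported as neutrophil and monocyte uptake, according to the label on each well. The existing template needs no changes.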